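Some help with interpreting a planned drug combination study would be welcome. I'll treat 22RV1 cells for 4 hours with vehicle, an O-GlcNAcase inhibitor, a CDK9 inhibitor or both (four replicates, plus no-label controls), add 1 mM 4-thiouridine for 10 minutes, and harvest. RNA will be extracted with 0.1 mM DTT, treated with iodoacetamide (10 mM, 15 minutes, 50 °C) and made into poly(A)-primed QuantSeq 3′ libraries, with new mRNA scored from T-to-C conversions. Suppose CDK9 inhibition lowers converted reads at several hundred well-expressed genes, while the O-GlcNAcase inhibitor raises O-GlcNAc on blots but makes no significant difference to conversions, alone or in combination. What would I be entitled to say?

My first question is whether ten minutes lets label reach polyadenylated RNA. At 1 mM, 4-thiouridine should enter the nucleotide pool within minutes. A polymerase moving at roughly 2 to 3 kb per minute needs about twenty minutes for a 50 kb gene, but QuantSeq reads only the last few hundred bases. Polymerases already near the end label that stretch, and cleavage and polyadenylation follow within roughly a minute or two. The lag therefore trims the signal without eliminating it. A reduction at several hundred genes, with vehicle conversions above the no-label background, would itself show that the pulse worked.

Next I wonder how small an effect I could miss. Ten minutes replaces roughly 20% of an mRNA with a half-hour half-life, but only 3% of one with a four-hour half-life. If about a third of new reads carry a conversion, that gives around 7% and 1% converted reads, against a background of perhaps 1%. Abundant, short-lived transcripts should be measured well, whereas a 20% change in a scarce or stable one could easily escape. That limits the reach of the negative result, but large, widespread changes among the measurable genes should be visible.

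Could the O-GlcNAcase inhibitor simply have had too little time? The blots show that O-GlcNAc accumulated within the treatment, so failure to engage the target is an unlikely explanation.

I'd conclude that CDK9 inhibition reduces production of new polyadenylated RNA at those genes, while raising O-GlcNAc for four hours has no detectable effect on that output or on the response to CDK9 inhibition at these doses. I'd report confidence intervals for the O-GlcNAcase effect and the interaction, noting any genes already reduced to background, where further suppression cannot be seen. I wouldn't extend that to small effects, poorly labelled genes, longer treatments or cell survival.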